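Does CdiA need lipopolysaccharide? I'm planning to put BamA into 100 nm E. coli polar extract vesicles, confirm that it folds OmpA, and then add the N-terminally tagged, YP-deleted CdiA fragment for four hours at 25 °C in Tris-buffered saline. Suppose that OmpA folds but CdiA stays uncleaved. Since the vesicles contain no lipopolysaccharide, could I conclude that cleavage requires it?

Best answer. Look at what your positive control certifies. It exercises one function of the protein, while your experiment depends on another. Such a control can pass in conditions that prevent the process you care about, and whichever ingredient you left out then takes the blame.

OmpA folding shows that BamA can help a barrel into that bilayer. CdiA appears to use BamA only for docking and then to insert itself, so the control doesn't vouch for it. You should indeed expect no detectable cleavage in extract, but your conclusion would be wrong: this fragment cleaves without lipopolysaccharide when the phospholipid is suitable.

Membranes that support BamA's folding work needn't support CdiA. Those known to do so are saturated C10 to C14 phosphatidylcholines, with DMPC on top, possibly because its thickness is close to the outer membrane's. Make DMPC vesicles with and without BamA, and combine about 2.5 µM receptor with 1 µM CdiA at a steady 25 °C. Expect over 70% cleavage with BamA and only around 10% without. Whether lipopolysaccharide modifies the reaction would need a separate experiment in membranes containing it.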